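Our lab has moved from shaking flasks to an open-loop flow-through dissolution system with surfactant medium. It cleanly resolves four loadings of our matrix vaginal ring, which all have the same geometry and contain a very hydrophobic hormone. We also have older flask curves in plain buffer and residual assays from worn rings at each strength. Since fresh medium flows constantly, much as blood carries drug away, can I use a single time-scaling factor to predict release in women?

A worn ring releases into only about 0.5–0.75 mL of fluid, whichever instrument you use on the bench. With a poorly soluble hormone, that fluid can apparently saturate even though absorption never stops. Beyond some loading, women then receive almost no extra drug, while your surfactant stream keeps resolving the strengths. A single factor would wrongly preserve that separation.

Look at your old buffer curves, and take overlap as a warning. Because this could reflect the flask alone, confirm it by checking whether initial minus residual content levels off in worn rings. Saturation in the body is an inference from narrow evidence, so let those assays decide.

Next, describe each flow-through profile as a burst plus two exponential pools that together equal the loading. Keeping the fitted values, calculate:

P(t) = P0 + A[1 − exp(−αt/(1 + γ))] + B[1 − exp(−βt/(1 + γ))].

Solve for γ at each strength so that P at removal equals the mean mass lost during wear. Expect γ to climb with loading along a plateau. Stay within the calibrated range, and test the interpolation by leaving out a middle strength.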